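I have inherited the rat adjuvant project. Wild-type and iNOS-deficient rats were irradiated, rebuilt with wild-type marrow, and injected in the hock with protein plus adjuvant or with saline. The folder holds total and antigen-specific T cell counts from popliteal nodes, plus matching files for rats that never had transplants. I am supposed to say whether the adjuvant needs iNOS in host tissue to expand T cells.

First I need to know whether these nodes swelled. Irradiated iNOS-deficient mice can fail to trap lymphocytes although intact knockouts trap normally, so poor recruitment can reverse the apparent effect on expansion. That evidence is thin, so I will check it in rats. For each group, transplanted or intact, I will divide immunized by saline geometric mean cellularity, then repeat without the specific cells. If swelling is comparable, I can compare specific counts. If deficient chimeras stay near one while the others swell, I will report the adjuvant's requirement as unresolved.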